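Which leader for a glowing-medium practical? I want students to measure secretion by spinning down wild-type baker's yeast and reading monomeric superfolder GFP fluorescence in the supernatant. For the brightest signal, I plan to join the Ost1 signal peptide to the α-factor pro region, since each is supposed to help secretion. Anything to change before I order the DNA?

Best answer: Leave out the pro region. In this yeast, adding it behind Ost1 lowers secretion of your GFP. Its main benefit is entry into the endoplasmic reticulum, which Ost1 already provides, probably by delivering the chain before it folds. If imaging shows green vacuoles, remove domain 1 of the sorting receptor Vps10.

Labs get different rankings, so before class, blot medium and cells from copy-matched clones with Ost1 alone, your design and the complete α-factor leader, checking amount and size. Order the direct Ost1 fusion as your working construct.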